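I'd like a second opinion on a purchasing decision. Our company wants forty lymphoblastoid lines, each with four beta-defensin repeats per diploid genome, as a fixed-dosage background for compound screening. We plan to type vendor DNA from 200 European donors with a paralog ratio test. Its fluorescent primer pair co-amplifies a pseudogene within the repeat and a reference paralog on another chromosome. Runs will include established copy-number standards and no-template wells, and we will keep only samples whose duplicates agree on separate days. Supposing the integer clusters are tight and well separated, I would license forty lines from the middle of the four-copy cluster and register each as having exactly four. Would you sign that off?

What does a sample in the four-copy cluster actually show? It shows that the repeat pseudogene gives about twice as much product as the reference. That means four repeats only if there are two reference copies and every copy amplifies as expected.

Could noise or contamination produce that ratio? The separate-day duplicates and blanks make this unlikely. Could the whole scale be shifted? The standards should catch that. Will there be enough donors? Probably, since four is the commonest count in Europeans.

What else would land in the middle of that cluster? I think of a donor with five repeats, one carrying a variant under a primer. That copy could drop out, leaving a clean four. A donor with two repeats and one silent or deleted reference allele would also read as four. Is such variation plausible? Yes. Pseudogenes are under little constraint, and their copies can exchange sequence with related ones. Your whole count rests on one primer pair in that kind of DNA.

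Wouldn't the quality checks expose it? I don't expect so. An inherited mismatch behaves the same way every day. The standards don't carry each donor's variants. Losing a whole copy moves a sample from one integer to another, so the clusters stay tight. Choosing their centres removes noisy calls but keeps these errors.

How much does that matter here? I expect most calls to be right, and I can't give a reliable error rate. But even a few percent per donor would make a wrong line among forty quite likely. You would be certifying each one individually.

I would sign off the ratio test as a screen, but not the registration of exactly four. Shortlist about fifty lines and confirm them before licensing with multiplex ligation-dependent probe amplification, using several sites across the repeat and several independent references. Use DNA from the cell stocks you would receive. Then license forty where both methods agree.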